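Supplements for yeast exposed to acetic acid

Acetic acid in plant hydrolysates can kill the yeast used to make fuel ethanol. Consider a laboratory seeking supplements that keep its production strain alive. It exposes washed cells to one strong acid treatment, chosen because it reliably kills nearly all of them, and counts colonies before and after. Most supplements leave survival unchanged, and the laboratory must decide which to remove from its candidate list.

Candidates should first be retested at the lowest acid concentration that produces full killing. Beyond that point, extra acid may barely alter the colony count while making death harder to prevent. In yeast killed by glucose alone, excess dose can conceal roughly a thousandfold rescue. Acetic acid also changes its mode of killing with dose, so similar masking is plausible, although its size must be established directly.

1. Titrate the acid on unsupplemented cells, holding pH, culture age, density, temperature and exposure time constant.
2. Locate the start of the killing plateau. Plate more cells to verify that it is not merely the detection limit.
3. Test several supplement concentrations at that dose and the original one, including acid-free controls.
4. Calculate survival, S, as final divided by initial colony-forming units, and protection as log10(S_supplemented / S_unsupplemented).
5. Estimate the difference in protection between doses, with a confidence interval.

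A supplement effective only at the lower concentration gives dose-dependent protection. Failure under the strong treatment alone establishes only that no protection was detected there.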